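Skimming the brain imaging work, I'd conclude that prefrontal activity tracks a chosen option's value. But confidence rises with value and tracks that activity too, so a regression without confidence can give value the credit.

In gene-knockdown screens, dividing log abundance changes by generations imposes a straight line. Real responses can bend, possibly because counts hit a floor, and the mismatch emerges as false hits. Both analyses settle something beforehand and mismeasure what remains.

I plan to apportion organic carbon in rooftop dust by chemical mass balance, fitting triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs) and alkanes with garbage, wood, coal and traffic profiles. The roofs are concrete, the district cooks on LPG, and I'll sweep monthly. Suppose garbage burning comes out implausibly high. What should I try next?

My source list also decides something in advance: every unlisted contribution is zero. A fit must then explain those contributions with whatever it has. LPG is my confidence term, and garbage could be collecting its PAHs. Unlike the screens, this calls for restoring a term rather than straightening a curve.

In airborne particles, triphenylbenzene doesn't anchor garbage in such a fit. Omitting gas worth 1–2% of the carbon can raise garbage 1.3–1.7 times and shrink the unapportioned share with little change in fit, probably because gas emissions are so PAH-rich. For dust, that's only my suspicion. I'll put gas in the base run, using natural gas for LPG, and compare every source with and without it, changing nothing else. If I'm right, including it should lower garbage and ease any overprediction of triphenylbenzene.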